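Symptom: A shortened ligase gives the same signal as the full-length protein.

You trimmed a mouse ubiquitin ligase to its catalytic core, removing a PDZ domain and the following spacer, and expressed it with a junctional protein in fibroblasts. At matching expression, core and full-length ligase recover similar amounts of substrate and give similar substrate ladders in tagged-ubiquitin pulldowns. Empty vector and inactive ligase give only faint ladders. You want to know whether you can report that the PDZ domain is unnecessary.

You can, and nothing needs fixing. Broad truncations cause trouble when they lose activity, because the missing spacer could be responsible. A failed point mutant is similarly ambiguous, since a damaged domain may hinder its neighbours. Those outcomes call for removing only the domain while sparing the spacer. Your core still binds and modifies the substrate, so there is no loss to explain and no need for another construct. Report the domain as dispensable for this substrate under your expression conditions, without extending the claim to endogenous levels or other substrates.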